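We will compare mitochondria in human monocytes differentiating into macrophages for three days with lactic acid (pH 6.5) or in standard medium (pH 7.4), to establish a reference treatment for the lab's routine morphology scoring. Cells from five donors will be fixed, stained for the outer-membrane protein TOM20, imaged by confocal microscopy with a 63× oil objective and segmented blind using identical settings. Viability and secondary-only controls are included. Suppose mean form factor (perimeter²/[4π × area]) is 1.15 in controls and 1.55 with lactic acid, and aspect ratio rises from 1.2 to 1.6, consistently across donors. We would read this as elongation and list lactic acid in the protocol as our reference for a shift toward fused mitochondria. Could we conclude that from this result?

Blind segmentation and consistency across five donors support a reproducible change, while the controls address cell death and nonspecific secondary staining. The question is what physical change produces these numbers.

An ellipse with aspect ratio 1.2 has a form factor of about 1.01, and one with aspect ratio 1.6 reaches only about 1.09. Simple stretching therefore predicts a rise of roughly 7%, against the observed 35%. The extra perimeter suggests that some objects are lobed, bent or branched. These could be fused tubules, but they could also be separate mitochondria segmented together.

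Confocal resolution is roughly 0.2–0.25 µm laterally and worse axially, so outer membranes tens of nanometres apart appear continuous. Two touching round mitochondria form an object with an aspect ratio near 2.2 and a form factor near 2. If about 40% of objects were such pairs and the rest resembled controls, the means would be about 1.6 and 1.5, respectively. That nearly reproduces the result without any elongation or fusion.

Such crowding is a real risk because lactic acid at pH 6.5 may alter spreading and mitochondrial content during differentiation. A less spread cell packs its mitochondria closer together in the image. This effect could recur in every donor, and neither blinding nor identical settings would remove it.

The result thus shows longer, less regular TOM20-positive objects, but does not establish a shift toward fused mitochondria. Lactic acid should be listed as that reference only if a direct continuity test, such as the spread of locally photoactivated matrix-targeted GFP, shows larger connected compartments than in controls.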